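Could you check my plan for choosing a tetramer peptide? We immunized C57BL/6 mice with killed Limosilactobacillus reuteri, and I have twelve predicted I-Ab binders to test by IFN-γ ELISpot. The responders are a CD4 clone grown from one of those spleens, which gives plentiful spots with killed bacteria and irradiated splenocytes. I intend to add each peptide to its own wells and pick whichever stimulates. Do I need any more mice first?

You need no more mice for this screen, so go ahead. Peptide recall after bacterial immunization becomes unreliable in mixed CD4 populations, where cells for any one epitope may be too rare to detect. That is when priming with peptides and recalling with bacteria helps. Your responders are a clone, so they share one specificity, and their reaction to killed bacteria already shows that its epitope is naturally processed.

Rest the clone, then plate it with irradiated splenocytes at a density that gives countable spots. Test each peptide in replicate, starting at 25 µg/mL. Include medium, an irrelevant peptide, killed bacteria and ConA. Subtract the medium counts, and retest any hit across a dilution series, since activity only at high concentrations may be cross-reactivity. If bacteria stimulate but all twelve peptides fail, the epitope is probably missing from your set.

Before ordering, check the hit for a strong second binding register. Confirm that the tetramer stains the clone, and then compare colonized with sham-treated mice to learn whether colonization primes this specificity too.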